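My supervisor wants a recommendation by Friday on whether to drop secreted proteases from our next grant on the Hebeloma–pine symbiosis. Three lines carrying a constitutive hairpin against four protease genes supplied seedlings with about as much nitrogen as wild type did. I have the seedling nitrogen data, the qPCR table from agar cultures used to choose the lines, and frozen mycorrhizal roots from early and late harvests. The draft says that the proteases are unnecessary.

Approving that sentence could end a good project over genes that were never suppressed on pine. The table establishes knockdown on agar. With a host, some targets may recover or overshoot wild type, even under a constitutive hairpin, and could supply the missing activity. Support for this is thin and comes from other fungi, but our freezer can answer it.

I'll check that the harvests cover each gene's induction, then extract at least three biological replicates per line and stage, including wild-type and empty-vector roots. Each target and untargeted paralog gets its own assay outside the hairpin fragments. With efficiencies close to 100%, the remaining fraction is 2^(−ΔΔCq), using stable fungus-specific references and wild-type mycorrhizas from the matching harvest. I won't average across genes.

If any target escaped, I'll report that the family remains untested, and propose reselecting lines on pine or rebuilding the construct. If all stayed low in all three lines, I'll still want total protease activity, which can fall much less than transcripts do. Until then, the proteases stay in the grant.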